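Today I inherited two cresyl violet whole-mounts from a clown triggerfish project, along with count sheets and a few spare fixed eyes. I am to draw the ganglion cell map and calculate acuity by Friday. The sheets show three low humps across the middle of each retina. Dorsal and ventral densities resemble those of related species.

What catches my eye is that the humps lie just where thick vitreous is hardest to remove. Remnants could have weakened the stain, breaking up one streak and cutting its peak two- to threefold. Good dorsal and ventral counts cannot reassure me about that.

I will first check whether cells across the middle are as dark as peripheral ones. If they are faint, I will set those counts aside and prepare a spare, gently clearing its meridian of vitreous. Both map and acuity must wait until I have seen even staining.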